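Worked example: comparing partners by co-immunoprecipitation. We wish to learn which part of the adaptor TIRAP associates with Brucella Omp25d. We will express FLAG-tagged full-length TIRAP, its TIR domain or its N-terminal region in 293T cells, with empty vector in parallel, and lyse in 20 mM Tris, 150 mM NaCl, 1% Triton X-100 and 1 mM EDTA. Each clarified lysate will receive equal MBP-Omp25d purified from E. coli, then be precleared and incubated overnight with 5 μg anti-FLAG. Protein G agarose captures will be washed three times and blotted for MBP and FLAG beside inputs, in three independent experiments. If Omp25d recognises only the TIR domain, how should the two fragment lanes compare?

Picture MBP-Omp25d arriving in the lysate. It is a membrane barrel protein far from its membrane, so it could aggregate overnight and settle with the beads. However, MBP helps keep it soluble, 1% Triton coats its hydrophobic surfaces, and preclearing removes much of the sticky material. Aggregation would have to be heavy to mask binding, and your empty-vector lane would reveal it.

The fusion then spends hours meeting antibody, agarose and bait, any of which might hold it through MBP. Antibody and beads are the same in every tube, so they cannot favour one fragment. MBP would have to bind the TIR domain itself well enough to survive three washes, which is unlikely for this soluble, generally inert tag. An MBP-only tube would confirm that.

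If Omp25d recognises only the TIR domain, expect a clear MBP-reactive band at roughly 65 kDa in the TIR lane, as with full-length TIRAP, while the N-terminal lane should look like empty vector. MBP inputs should be equal. Check on the FLAG blot that both fragments were captured, using a high-percentage gel to retain the small N-terminal piece, so that its blank MBP lane is a meaningful negative.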